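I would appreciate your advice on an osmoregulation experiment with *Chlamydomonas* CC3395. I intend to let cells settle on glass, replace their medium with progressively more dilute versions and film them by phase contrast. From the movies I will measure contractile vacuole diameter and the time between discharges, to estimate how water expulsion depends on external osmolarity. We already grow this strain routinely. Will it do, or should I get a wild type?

CC3395 will do well. The time to avoid it is when you are counting cytosolic Ca²⁺ spikes after a strong hypo-osmotic shock, because it shows none that can be detected while walled strains do. Your readout is vacuole cycling, which is similar with or without a wall and does not require those spikes.

1. Measure the osmolarity of each medium, and keep temperature and illumination constant.
2. Allow the same adjustment time after every exchange. Include an exchange into unchanged medium to control for handling.
3. Focus near the flagellar bases and film several complete cycles per cell, following each of the two vacuoles separately.
4. Take the diameter d just before discharge and approximate the volume as πd³/6. Divide by that vacuole's cycle time, then add the two vacuoles' rates to estimate the cell's water output.
5. Plot output against osmolarity, repeating with independent cultures and recording cell size, since larger cells have more surface for water entry.

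Go ahead with the CC3395 you already have.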